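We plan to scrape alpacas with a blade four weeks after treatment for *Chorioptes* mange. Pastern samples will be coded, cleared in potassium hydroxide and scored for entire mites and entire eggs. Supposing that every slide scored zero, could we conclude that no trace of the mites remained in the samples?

**Best answer:** You would be claiming total absence from a search for two specific forms. Whatever survives in another form escapes that kind of search. Similarly, cells can lose all binding to antithrombin, a probe for certain sulfated sugar motifs, while keeping most of that sulfate in motifs it ignores.

Your overlooked forms would be sliced mites and opened shells, so the samples could seem clearer than they are. Human scabies scrapings often yield only fragments. I would suspect that in alpacas too, but check it.

Define legs, mouthparts and body pieces as one extra category, and split or partial shells as another. Score both against reference pictures before discarding slides, remembering that remains need not mean living mites. Without those counts, report only that no entire mites or eggs were recorded.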